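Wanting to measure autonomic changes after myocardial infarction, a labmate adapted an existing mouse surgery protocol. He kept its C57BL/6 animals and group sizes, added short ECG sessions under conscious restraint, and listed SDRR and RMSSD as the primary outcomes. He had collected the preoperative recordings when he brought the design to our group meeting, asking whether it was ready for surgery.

We advised him to reconsider the animals before operating. C57BL/6 may serve well for remodelling, but its variability under restraint is already so low that substantial infarcts can leave both outcomes unchanged. Adding mice would not enlarge that effect. F1 hybrids of C57BL/6 and 129/Sv begin some three to four times higher and end at similar values after infarction, a decline of roughly 60–80%.

Support for this comes from one laboratory, and others report mixed findings, so we asked for a local check. He should record ten minutes from B6129SF1/J mice and a few of his own, with identical restraint and acclimatisation. He should adopt the hybrids if their variability is severalfold greater and the gap closes ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg).

The revised groups should be sized from the pilot spread for a conservative decline. With roughly half likely to die after infarction, he needs two females or 2.5 males per intended survivor. Comparisons with shams belong on days 3, 7, 14 and 28.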